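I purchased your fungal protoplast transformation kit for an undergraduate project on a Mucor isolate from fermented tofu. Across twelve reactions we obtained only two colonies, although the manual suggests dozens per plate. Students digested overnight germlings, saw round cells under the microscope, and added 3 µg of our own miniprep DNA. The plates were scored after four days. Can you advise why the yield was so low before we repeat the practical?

The likeliest cause is that the overnight germlings were too old to digest well. Mucor germinates within hours, and the round cells may have been swollen spores rather than protoplasts. Harvest when most spores have short germ tubes, usually after three to five hours at 26 to 28 °C. To check the digest, dilute a drop in water: protoplasts burst, while walled cells survive. If few burst even with young germlings, ask us whether your enzyme mix needs added chitosanase, since Mucor walls are rich in chitosan.

Next, the protoplasts may have died during handling. Keep osmotic stabiliser, typically 0.5 M sorbitol, in all washes and plates, pipette gently, and cool any overlay agar to about 45 °C.

The DNA is the third possibility. Although 3 µg is reasonable, RNA can inflate miniprep readings, so check it on a gel and confirm that the marker and promoter work in Mucor. Four days is normally sufficient, but keep plates for a week.

Before the class, run one trial with your plasmid, a proven Mucor plasmid and no DNA, plus nonselective plates. Poor nonselective growth indicates protoplast damage, while colonies with only the proven plasmid implicate your DNA. If both plasmids fail despite good protoplasts and regeneration, send us the lot number and try a laboratory strain, as food isolates can transform poorly.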